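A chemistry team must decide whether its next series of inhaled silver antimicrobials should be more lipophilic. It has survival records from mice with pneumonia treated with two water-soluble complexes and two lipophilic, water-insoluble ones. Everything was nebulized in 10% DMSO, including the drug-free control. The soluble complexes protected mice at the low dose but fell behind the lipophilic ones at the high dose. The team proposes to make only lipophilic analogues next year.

**Question 1. Do these records justify abandoning the soluble series?**

They do not. The proposal assumes that using DMSO everywhere cancels its influence, but that influence appears to depend on drug dose. A soluble silver complex that protects well at a high dose in water can lose most or all of that protection in DMSO, leaving the low dose looking better. The control measures only what the solvent does alone. The team could thus spend a year designing around a weakness caused by a solvent these complexes never needed.

**Question 2. What experiment should precede the decision?**

The essential change is to test the soluble complexes in sterile water at both doses. The lipophilic ones should be dissolved in DMSO and diluted with water to the lowest common percentage that keeps their highest doses dissolved. Both vehicles require concurrent infected shams, with about 1 mM phosphate buffer if they need ions to form an aerosol. Finally, both soluble complexes should also be given in the DMSO vehicle at both doses as bridging arms. When animals are limited, high-dose bridges come first, since low-dose ones can be falsely reassuring.

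**Question 3. How should the new data guide synthesis?**

Define benefit B as treated survival minus same-vehicle sham survival. For each bridged complex and dose, estimate I = B(DMSO) − B(water) and its confidence interval. Compare the shams, then fit a survival model containing a dose-by-vehicle term. Matching shams or a nonsignificant term from small groups cannot prove that the solvent is harmless.

If benefit depends on vehicle, rank within vehicles only. Comparisons between the series then describe formulations and cannot isolate lipophilicity. Any complex whose survival falls with dose in DMSO deserves an airway cytotoxicity assay and consideration of a DMSO-free formulation before rejection. Because the effect is thinly documented and unexplained, the team must measure it and cannot simply adjust the old records.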